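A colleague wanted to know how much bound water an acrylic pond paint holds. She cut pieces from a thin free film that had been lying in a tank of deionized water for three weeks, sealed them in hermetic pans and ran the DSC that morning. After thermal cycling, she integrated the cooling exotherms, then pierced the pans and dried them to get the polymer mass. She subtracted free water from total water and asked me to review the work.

Her procedure is sound. Scanning soon after loading causes trouble when a dry film first meets water in the pan. The water probably has too little time to penetrate, so bound water reads low and its freezing peak can vanish. Such films need about a week of immersion beforehand. Hers had already spent three weeks underwater, so no extra soak is needed. She should divide her bound water mass by the dry polymer mass and report it as planned, stating the immersion time and the crystallization enthalpy she used.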